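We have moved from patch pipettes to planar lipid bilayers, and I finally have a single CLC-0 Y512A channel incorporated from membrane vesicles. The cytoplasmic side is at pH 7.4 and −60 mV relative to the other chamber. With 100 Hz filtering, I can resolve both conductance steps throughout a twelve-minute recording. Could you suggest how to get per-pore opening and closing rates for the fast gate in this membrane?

The detail that matters is Y512A. Although it is used to suppress inactivation, its slow gate still shuts frequently at this voltage and pH, and you should not expect a bilayer to prevent that. Some closures last under 200 ms, so trimming by eye leaves extra closed time that depresses the opening rate.

Plot the number of zero-current events outlasting each duration, using a logarithmic count axis. Fit the early straight segment for τ₀, measuring it afresh in your membrane. Delete every zero-current event beyond 5τ₀, which is 50 ms if τ₀ is 10 ms. Drop its full duration and both bordering transitions.

With T denoting retained time at each level and N the transitions between levels, opening is α = (N₀₁ + N₁₂)/(2T₀ + T₁), and closing is β = (N₂₁ + N₁₀)/(2T₂ + T₁). Correct for missed events if dwells approach your system's dead time.

Finally, calculate N₁₂/T₁, which ignores zero-current time. If it clearly exceeds α, contamination remains, so model inactivated states explicitly or prepare vesicles with the cleaner C212S mutant.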